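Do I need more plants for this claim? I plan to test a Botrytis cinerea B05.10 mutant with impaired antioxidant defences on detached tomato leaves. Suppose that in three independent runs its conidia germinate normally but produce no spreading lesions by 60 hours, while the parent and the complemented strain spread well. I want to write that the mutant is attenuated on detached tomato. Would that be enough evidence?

Yes, it would. Extra hosts become necessary when a mutant of this kind looks normal on detached tomato, because that assay can largely mask defects that are evident on attached bean, Nicotiana benthamiana and Arabidopsis. The danger is wrongly dismissing a gene.

In your scenario, the mutant fails to spread while both controls succeed, so the defect is already in plain view. No result on another plant would undo it, and your sentence claims nothing about other plants. Report lesion frequency and size, and call the mutant attenuated on detached tomato.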